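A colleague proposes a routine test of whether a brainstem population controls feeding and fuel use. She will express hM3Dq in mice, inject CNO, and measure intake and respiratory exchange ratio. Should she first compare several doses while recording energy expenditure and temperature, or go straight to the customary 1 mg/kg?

She should compare doses first. In male mice with hM3Dq in medial solitary tract nucleus BDNF neurons, 1 mg/kg also lowers expenditure and temperature, which may confound feeding results. Her circuit needs checking for that risk, and her two readouts would miss it. Give saline and 0.03, 0.1, 0.3 and 1 mg/kg intraperitoneally, including receptor-negative littermates to reveal effects of CNO itself. Follow expenditure and temperature, especially during the first few hours. Base the claims on an effective dose that spares both, or, if none does, report the effects together with the suppression.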